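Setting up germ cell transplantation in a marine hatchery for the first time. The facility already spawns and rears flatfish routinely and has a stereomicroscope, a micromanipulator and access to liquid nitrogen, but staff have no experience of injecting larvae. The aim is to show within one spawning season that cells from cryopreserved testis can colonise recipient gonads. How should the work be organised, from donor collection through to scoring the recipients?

Freeze testis before the season and train staff on the earliest spawns, injecting dye until most larvae survive. You will also need a microinjector and bevelled needles.

Cool small pieces of immature testis in medium with 1.3 M DMSO and 0.1 M trehalose at 1 °C per minute to −80 °C, transfer to liquid nitrogen, and test-thaw a vial.

Dissociate thawed tissue, label with PKH26, and inject 5,000 to 10,000 cells into the body cavity of anaesthetised larvae on wet agar. In Senegalese sole, aim for the onset of metamorphosis (about 5.2 mm, 10 days after hatching at 22 °C), as younger and older larvae are colonised less often. Other flatfish may differ, so try three ages, before, at and after that onset, about 100 larvae each, with fresh-cell and uninjected controls. Repeat on another spawn.

After three to four weeks, dissect 20 to 30 per group and score labelled cells within the gonad blind. Confirm with vasa staining, because macrophages also take up dye.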